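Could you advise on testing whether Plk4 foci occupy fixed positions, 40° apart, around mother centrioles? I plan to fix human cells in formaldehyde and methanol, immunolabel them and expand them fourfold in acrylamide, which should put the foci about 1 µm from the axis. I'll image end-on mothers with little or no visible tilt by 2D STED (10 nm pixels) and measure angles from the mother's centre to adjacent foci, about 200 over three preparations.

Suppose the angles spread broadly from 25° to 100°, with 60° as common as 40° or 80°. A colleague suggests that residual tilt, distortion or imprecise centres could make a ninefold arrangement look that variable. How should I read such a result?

The telling detail is that 60° is as common as 40° or 80°. Nine fixed sites, some unoccupied, would give peaks at 40° and 80° with a trough between them. At a radius of 1 µm, turning either spacing into 60° means shifting a focus about 350 nm around the ring.

Your colleague's errors are far smaller than that. Even a 20° tilt shortens one axis by only 6%, changing a 40° interval by roughly 2 to 3°. Misplacing the centre by a generous 100 nm adds at most about 4°, and a 10% uneven stretch of the gel adds a similar amount. Locating each focus to within 30 nm contributes another 2 to 3°. Together these give roughly 5 to 7° of scatter, somewhat more for the wider intervals, which would still leave two distinct peaks in 200 measurements. Distortion large enough to erase them would visibly deform the centrioles.

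I would read the spread as real. Plk4 foci sit at variable angles around the mother and are not confined to nine positions 40° apart.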